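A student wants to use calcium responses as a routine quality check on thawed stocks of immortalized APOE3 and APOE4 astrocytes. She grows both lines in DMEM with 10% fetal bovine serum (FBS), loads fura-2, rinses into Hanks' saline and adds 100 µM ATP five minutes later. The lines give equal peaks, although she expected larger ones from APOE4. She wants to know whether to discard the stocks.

**1. Do equal peaks show that the stocks are faulty?**

No. Serum withdrawal lifts APOE3 peaks to APOE4 levels, which can erase a roughly 2.5-fold difference.

**2. Would faster handling help?**

No. The change takes only 2-5 minutes.

**3. How should she repeat the check?**

She should keep 10% FBS in the washes, bath and ATP solution, treating saline as a separate condition. The evidence comes from one pair of lines, so she should confirm that her APOE3 peaks rise in saline and fall after five minutes back in serum.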